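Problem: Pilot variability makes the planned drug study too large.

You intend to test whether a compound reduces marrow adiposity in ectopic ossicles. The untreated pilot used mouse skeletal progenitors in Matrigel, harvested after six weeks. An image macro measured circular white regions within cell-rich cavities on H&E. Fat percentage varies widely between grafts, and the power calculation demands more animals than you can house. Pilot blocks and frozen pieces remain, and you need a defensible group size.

**Possible cause:** The macro counts pockets of persisting gel along with adipocytes. Your mean and variance may therefore describe Matrigel clearance, and adding animals would only measure that more precisely.

**Remedy:**

1. Stain pilot sections for perilipin and cryosections with Oil Red O, each beside identically handled adipose tissue. Oil Red O is invalid after paraffin embedding.
2. Accept only perilipin-rimmed spaces, corroborated by lipid staining. With positive controls working, exclude doubly negative spaces as probable matrix. How often gel misleads is poorly established, so check grafts across your whole range of scores.
3. Verify the denominator. Cavities should resemble native marrow, with sinusoids, megakaryocytes and developing blood lineages. Exclude collections consisting only of mature neutrophils or macrophages.
4. Recalculate the standard deviation s from the corrected percentages, using one value per mouse. For 80% power at two-sided 5% significance, you need roughly 16 × (s/Δ)² mice per group, where Δ is the reduction worth detecting.

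**If little confirmed fat remains:** Change the model before dosing animals, because there is almost nothing for the compound to reduce.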